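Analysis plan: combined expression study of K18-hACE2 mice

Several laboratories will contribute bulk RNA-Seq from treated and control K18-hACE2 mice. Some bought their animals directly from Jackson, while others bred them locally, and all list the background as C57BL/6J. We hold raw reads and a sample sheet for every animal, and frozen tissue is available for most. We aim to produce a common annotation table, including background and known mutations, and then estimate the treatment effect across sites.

Most analysts would begin by copying "C57BL/6J" into every row and marking all the mice as carrying that strain's Nnt deletion. This can mislabel a whole site. The line was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. Neither direct purchase nor local backcrossing guarantees the deletion, so we will establish each animal's genotype before annotating it. Only offspring of two verified homozygotes are exempt.

1. We will take retained exon 2 and deleted exon 9 from a full-length Nnt transcript, checking that the latter falls inside the deletion because numbering varies.
2. We will search raw reads for exact 31-base matches to each exon with BBDuk, counting a pair once if either mate matches. Gene totals cannot substitute, because the deleted allele is transcribed and the reference genome is itself C57BL/6J.
3. Clear support for both exons will mean that an intact allele is present. Ample exon 2 without exon 9 will mean homozygous deletion. Sparse reads for both will mean unknown.
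4. Before accepting a zero, we will calculate the animal's exon 2 count × the exon 9 to exon 2 ratio in similarly prepared carriers × 0.5, which allows for heterozygosity. This expected count must comfortably exceed five.
5. PCR that distinguishes both alleles will settle borderline calls and zygosity.
6. We will record genotype apart from supplier and pedigree, then tabulate it against site and treatment. It will enter the model where it varies independently. Otherwise, we will report the confounding.

An intact allele excludes pure C57BL/6J without identifying the other strain, and the deletion does not establish purity. Differences that track genotype will not be attributed to Nnt alone, since other background variants may accompany it.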